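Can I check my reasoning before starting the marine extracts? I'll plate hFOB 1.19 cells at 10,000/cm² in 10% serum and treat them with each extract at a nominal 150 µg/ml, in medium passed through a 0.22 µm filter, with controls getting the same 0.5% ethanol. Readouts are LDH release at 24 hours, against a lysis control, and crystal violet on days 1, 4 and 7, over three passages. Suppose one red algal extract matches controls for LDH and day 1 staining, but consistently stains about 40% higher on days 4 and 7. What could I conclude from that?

My first thought is the ethanol, since 0.5% is roughly 85 mM and could mildly affect osteoblasts. But that level is usually tolerated, and the controls get the same amount, so any effect is shared. To create your difference, it would have to hold the controls back substantially while this extract specifically relieved that effect, which is a stretch at this dose. I'm comfortable with the comparison.

Matching LDH release means there is no detectable extra membrane damage at 24 hours. Matching day 1 staining argues against better initial attachment, uneven seeding or the extract simply binding the dye. The gap appears later and repeats across three passages, as you'd expect if the treated population grows faster. Crystal violet measures adherent biomass, which usually tracks cell number.

So you could conclude that, at a nominal 150 µg/ml, this extract shows no acute cytotoxicity and promotes hFOB 1.19 growth, giving about 40% more adherent biomass than vehicle on days 4 and 7, most likely through increased proliferation.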